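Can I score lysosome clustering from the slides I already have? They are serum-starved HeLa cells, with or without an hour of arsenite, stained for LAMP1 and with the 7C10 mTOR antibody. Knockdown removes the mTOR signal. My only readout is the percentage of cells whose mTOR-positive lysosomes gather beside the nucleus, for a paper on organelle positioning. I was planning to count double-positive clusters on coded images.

Yes, go ahead. A second mTOR antibody on parallel coverslips would be needed if you were also asking about stress granules, because 7C10 can miss mTOR there after arsenite. Your readout is confined to lysosomes, which is the pool this clone shows well.

Define a perinuclear cluster before you begin, confirm each one with LAMP1, and score the coded images from independent experiments. Describe the result as the positioning of mTOR-positive lysosomes, since the stain alone does not establish intact mTORC1. Your current slides are sufficient for that.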